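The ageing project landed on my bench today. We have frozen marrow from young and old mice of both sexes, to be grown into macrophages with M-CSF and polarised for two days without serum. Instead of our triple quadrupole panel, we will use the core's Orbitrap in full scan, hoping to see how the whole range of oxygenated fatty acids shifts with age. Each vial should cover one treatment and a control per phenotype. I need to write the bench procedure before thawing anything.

A mediator profile shows only what the cells were provoked into making, and polarised mouse marrow macrophages may make rather little after the customary 15 minutes in 2.5 µM A23187. Accurate mass won't recover products that never formed. My one treatment should therefore be Staphylococcus aureus-conditioned medium, from which I expect substantially larger COX and 5-, 12- and 15-LOX signals.

First, I'll get one ready-made batch, filtered at 0.22 µm and large enough for every mouse, along with matching uninoculated brain heart infusion broth. Potency may vary, and I don't want a batch change masquerading as age.

On the day, I'll swap the polarisation medium in the six-well plates for 1.5 mL PBS containing 1 mM calcium chloride. Treated wells receive 15 µL conditioned medium, making 1% v/v, and each phenotype's control receives 15 µL broth. Both stay at 37 °C for 3 hours. I also need the stimulus in a well without cells, since full scan will pick up plenty of broth components.

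Next I'll pipette each supernatant into 3 mL ice-cold methanol spiked with deuterated standards, leave it at −20 °C for more than 2 hours, spin, acidify and extract on C18. The remaining cells give me viability and protein.

For each class, induction is treated amount per mg protein divided by control amount per mg protein. I'll compare ages within each sex, as female cells can make several times more. I won't count on IL-4 cells being rich in 12/15-LOX products either.

The evidence for this choice is thin, other labs' experience is mixed, and the longer incubation could explain some of the gain. I'll thaw a practice vial first and adjust dose and time if induction is poor or cells detach. Platelet-activating factor stays outside my claims, because neither trigger can be counted on to raise it here.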